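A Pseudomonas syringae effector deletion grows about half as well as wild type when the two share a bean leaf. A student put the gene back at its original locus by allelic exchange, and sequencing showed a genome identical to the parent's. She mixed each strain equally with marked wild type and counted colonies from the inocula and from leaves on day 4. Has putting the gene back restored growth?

The restored strain is genetically the parent. Rescue from a plasmid can lag until the population plateau, possibly through altered dosage or expression, but here both are native, so day 4 serves.

Each count equals starting cells times net growth. Relative growth is therefore the competitive index, CI = (test/wild type in leaf) ÷ (test/wild type in inoculum). Growth multiplies, so analyze log CI. If the deletion is attenuated, and the restored strain significantly exceeds it with a narrow confidence interval around zero, report restored growth.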